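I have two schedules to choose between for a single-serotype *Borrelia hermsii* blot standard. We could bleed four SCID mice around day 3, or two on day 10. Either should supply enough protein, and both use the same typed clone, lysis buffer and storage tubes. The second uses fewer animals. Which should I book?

The schedules differ in how long a changeable trait has to stay put. Changes that arise spontaneously need no selection to produce them, so extra generations give them extra opportunity. Without antibodies my founder will survive, but switched descendants can collect alongside it, and a band from their Vmp could be mistaken for reactivity with the founder's.

Multiplying switching rate by generations suggests a few percent at most. I can't trust that reassurance: though evidence is sparse, most day-10 SCID cultures show mixtures on routine typing, for reasons still unresolved.

I'll book the shorter schedule provisionally. Day 3 looks clean in immunocompetent mice and is untested in SCID mice, so serial pilot samples will fix the date. I'll minimize outgrowth, compare each culture's expression-locus digest and trace with saved inoculum DNA, and combine only those that pass, confirming the protein by immunoblot.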